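How can a nerve lose two important channels and still respond? Lidocaine at 10 mM makes mouse nerves release a peptide through the channels TRPA1 and TRPV1. At 30 mM, a separate route, partly using stored calcium, drives release even in knockouts. Testing only that dose makes the channels seem unnecessary.

In general, an endpoint understates the importance of one mechanism whenever another can sustain it.

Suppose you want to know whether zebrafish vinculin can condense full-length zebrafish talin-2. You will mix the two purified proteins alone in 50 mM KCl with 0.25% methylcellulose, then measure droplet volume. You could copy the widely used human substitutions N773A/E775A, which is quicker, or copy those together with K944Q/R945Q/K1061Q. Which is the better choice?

The quicker option disables one element and reads only the outcome, so ask what else could preserve the starting state.

| Nerve | Vinculin |
|---|---|
| Deleted channels | Head–tail contact weakened by N773A/E775A |
| Separate release route | Second head–tail contact |
| Release continues | Protein stays closed |

A blank well could therefore be mistaken for a species difference. The remedies differ, though. Lowering the dose avoids the nerve's bypass, whereas vinculin's backup is built into the protein.

Choose the five substitutions. Human vinculin needs both contacts disrupted to condense talin-2 without another activator, and neither N773A/E775A alone nor its talin-binding fragment suffices. For the fish protein, this is a suspicion to test. Locate the corresponding residues by alignment, keep the protein full-length, and compare wild type, head-only, tail-only and combined mutants at 1 to 6 µM with equimolar talin. If the requirement carries over, only the combined mutant should give droplets after an hour.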